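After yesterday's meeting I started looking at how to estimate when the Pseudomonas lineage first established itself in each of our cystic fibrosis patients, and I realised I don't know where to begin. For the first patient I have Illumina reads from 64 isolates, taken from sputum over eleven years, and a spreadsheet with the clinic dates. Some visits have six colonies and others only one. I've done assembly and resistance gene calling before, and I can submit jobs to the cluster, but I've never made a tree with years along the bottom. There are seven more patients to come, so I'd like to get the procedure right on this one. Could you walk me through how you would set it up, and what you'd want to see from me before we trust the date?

I'd map the reads to a close reference, remove recombination and date the tree in BEAST. This dates the common ancestor of your isolates, which may be later than establishment if one sublineage swept the lung, or earlier if the patient acquired a diverse population.

First check read quality, contamination and sequence types, and analyse unrelated strains separately. Keep all colonies from each visit, and convert clinic dates to decimal years. Use a good assembly of an early isolate as the reference, ideally with long reads. Run Snippy, aiming for at least 30-fold coverage, mask repeats and prophages, and give the whole-genome alignment to Gubbins. Build a tree from the filtered SNPs in IQ-TREE.

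Next, plot root-to-tip distance against date in TempEst. Expect a positive slope of roughly a few SNPs per genome per year. Hypermutators are common in CF, so check long branches for mutS or mutL defects and excess transitions. Run with and without them, or give them their own clock.

In BEAST, start with HKY, a strict clock and a constant-size coalescent, then compare a relaxed clock and a skyline model. Supply the counts of constant A, C, G and T sites, or the rate will be inflated. Run two chains of 50 to 100 million steps and summarise with TreeAnnotator. BactDating is a quicker alternative that reads Gubbins output directly and makes a useful cross-check.

Before trusting the date, I'd want the QC table, tree and clock plot, plus agreeing chains with effective sample sizes above 200. I'd also want 20 date randomisations, shuffled by visit, whose rate intervals don't overlap the real one. Then show me the date and 95% interval under each model, alongside the patient's birth date, last negative culture and first positive. If temporal signal is weak, use a published rate as a prior and say so.

Script it as you go, and compare lineages across all eight patients, since transmission would change the interpretation.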